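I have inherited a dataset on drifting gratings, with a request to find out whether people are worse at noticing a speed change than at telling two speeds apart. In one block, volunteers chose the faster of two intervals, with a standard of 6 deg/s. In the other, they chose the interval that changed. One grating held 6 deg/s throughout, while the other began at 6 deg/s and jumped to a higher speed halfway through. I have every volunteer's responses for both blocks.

My first thought is to use the size of the jump as the change threshold. Before I do, I should check how far apart the two intervals actually are.

The full jump misleads when it straddles the constant speed, running from V − d to V + d. Observers can then answer by comparing end speeds that differ by d, while the analyst records 2d. Depending on strategy, someone with ordinary sensitivity looks about 1.4 to 2 times worse.

Here, though, both gratings begin at 6 deg/s. Their end speeds differ by the whole jump, and the starting speed is also the standard. Neither the numerator nor the denominator is inflated, so my first thought stands.

I will fit each volunteer's accuracy against jump size in the change block and against test speed minus 6 in the other block. I will read both thresholds at 75% correct and divide by 6 to get Weber fractions. Then I will report the within-person ratio with a confidence interval. If change thresholds are reliably higher, I can report that difference as it stands.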